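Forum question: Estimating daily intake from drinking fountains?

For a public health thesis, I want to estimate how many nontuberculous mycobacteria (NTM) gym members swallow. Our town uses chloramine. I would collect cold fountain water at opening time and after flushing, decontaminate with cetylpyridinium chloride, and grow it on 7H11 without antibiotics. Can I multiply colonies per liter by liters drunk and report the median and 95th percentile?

Best answer: Find out which colonies are NTM before multiplying. Your 95th percentile depends on your heaviest plates. In one chloraminated municipal system cultured as you describe, over nine-tenths of first-draw isolates from the highest-count taps go unconfirmed by MALDI-TOF mass spectrometry, even though low-count buildings yield chiefly NTM. Were your fountains to follow suit, the median could look sensible while the upper tail greatly overstated confirmed NTM intake.

Take about 20 random colonies from opening-time plates and another 20 from flushed plates. Acid-fast stain them next to a known NTM. If virtually all are positive, identify a few, and proceed if those are NTM.

If that check fails, randomly choose at least a tenth of each sample's colonies for MALDI-TOF. Stain any without a match and sequence hsp65 from the acid-fast ones. Then use each sample's own results:

Daily intake = colonies per liter × (NTM isolates ÷ isolates analyzed) × liters drunk per day.

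This leaves out NTM that weren't recovered or recognized, so a small figure is no proof of low exposure. Present both the raw and adjusted intake distributions in your thesis.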